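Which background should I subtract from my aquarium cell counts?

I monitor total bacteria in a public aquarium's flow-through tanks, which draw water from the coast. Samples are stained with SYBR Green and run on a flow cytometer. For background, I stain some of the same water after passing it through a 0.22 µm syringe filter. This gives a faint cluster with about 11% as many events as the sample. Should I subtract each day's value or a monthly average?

Subtract neither, and measure background with stained, particle-free artificial seawater at the same salinity and instrument settings. Fresh coastal filtrate commonly contains around a tenth of the original prokaryotes, so your faint cluster is about what real cells would produce. Subtracting it would make your totals roughly that much too low.

The cells that pass tend to be tiny and low in nucleic acid, which explains their weak fluorescence. They also differ taxonomically from those retained, so raising the threshold to hide them would selectively remove part of the community.

Run the artificial blank, the filtrate and the whole sample with one gate that includes dim cells. Report the whole-sample concentration minus the artificial blank. To find the fraction passing, calculate f = (filtrate − blank)/(whole sample − blank).

Passage depends on membrane material, and the coastal figure may not hold inside tanks, so check it on each batch. If the cluster appears in the filtrate but not in the artificial blank, that supports its origin in the water rather than your reagents.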